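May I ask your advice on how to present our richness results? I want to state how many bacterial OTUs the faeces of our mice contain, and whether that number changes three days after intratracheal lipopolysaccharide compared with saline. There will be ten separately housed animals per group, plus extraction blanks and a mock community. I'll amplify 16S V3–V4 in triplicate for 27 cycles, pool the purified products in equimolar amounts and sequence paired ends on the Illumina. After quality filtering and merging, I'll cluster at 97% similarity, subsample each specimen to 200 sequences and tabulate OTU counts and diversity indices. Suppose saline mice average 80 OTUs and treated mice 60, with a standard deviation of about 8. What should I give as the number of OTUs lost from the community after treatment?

The subtraction gives 20 OTUs, with a standard error of about 3.6 and a 95% confidence interval of roughly 12 to 28. The difference is convincing, but its meaning depends on how much of each community 200 sequences can reveal.

Mouse faeces typically contain several hundred OTUs at 97% similarity. Finding 80 among 200 reads means only 2.5 reads per OTU on average, so many will have been seen once and the accumulation curve will still be rising steeply. An OTU at 0.1% abundance has only an 18% chance of appearing, and even one at 0.5% is missed more than a third of the time. Neither 80 nor 60 approaches the total present.

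Equal subsampling does not cancel this shortfall, because counts at such shallow depth depend strongly on evenness. If a few taxa expanded after treatment to take an extra 40% of the reads, the remainder would be sampled with only about 120. That alone could lower the count from 80 to roughly 60 without a single OTU disappearing. Conversely, many rare OTUs could vanish with little effect on the count. Blanks and a mock community cannot distinguish these cases.

No number of OTUs lost, and no total richness, can therefore be given from this analysis. A defensible statement is: “Treated mice yielded 20 fewer observed OTUs per 200 sequences than controls (60 versus 80; 95% confidence interval for the difference, about 12 to 28), indicating lower diversity through reduced evenness, richness or both.” To address richness itself, reanalyse at the greatest common depth, ideally tens of thousands of reads per specimen, and show rarefaction curves, coverage and an evenness measure. Even then, missing OTUs should be described as undetected, and demonstrating loss within animals would require pretreatment samples.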